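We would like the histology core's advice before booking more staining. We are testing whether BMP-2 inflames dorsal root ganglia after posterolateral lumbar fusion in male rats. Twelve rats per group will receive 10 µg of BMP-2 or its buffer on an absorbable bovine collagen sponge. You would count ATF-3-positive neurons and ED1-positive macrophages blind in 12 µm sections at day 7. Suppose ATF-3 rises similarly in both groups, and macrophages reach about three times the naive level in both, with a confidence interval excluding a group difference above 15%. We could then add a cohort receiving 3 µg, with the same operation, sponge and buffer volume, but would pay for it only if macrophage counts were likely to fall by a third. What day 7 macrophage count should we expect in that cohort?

It is tempting to expect less inflammation from less BMP-2, but I first need to ask how much of the response BMP-2 explains. The buffer group receives none and still reaches three times the naive count. With ATF-3 also rising similarly, that points to something shared, such as surgical injury, the sponge or the buffer. The new cohort would retain all three.

Could a ceiling be hiding a BMP-2 effect? Perhaps, but the procedure alone would then be enough to reach that ceiling, so lowering the dose would still bring no relief.

Could the comparison be too noisy? A fall of a third means going from 3 to 3 × 2/3 = 2 times naive. The interval excludes a group difference above 15%, so even removing BMP-2 entirely should bring the count down only to about 3 × 0.85 = 2.55 at best. Blind counting guards against observer bias, and the assay evidently detects a rise over naive.

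Might 3 µg suppress macrophages when 10 µg doesn't? Two doses cannot strictly exclude a U-shaped response, but the low dose would have to push counts well below buffer alone, with that benefit vanishing almost exactly at 10 µg. Nothing here suggests that. BMP-2 could also affect another time point or macrophage phenotype, but neither would change this prediction for day 7 ED1 counts.

I might suspect the bovine collagen, although these groups cannot separate its effect from that of the operation, and the forecast is the same either way.

I would expect about three times the naive count at 3 µg, essentially matching both existing groups. I am about 95% sure it would not fall by a third, so I would not pay for that cohort.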